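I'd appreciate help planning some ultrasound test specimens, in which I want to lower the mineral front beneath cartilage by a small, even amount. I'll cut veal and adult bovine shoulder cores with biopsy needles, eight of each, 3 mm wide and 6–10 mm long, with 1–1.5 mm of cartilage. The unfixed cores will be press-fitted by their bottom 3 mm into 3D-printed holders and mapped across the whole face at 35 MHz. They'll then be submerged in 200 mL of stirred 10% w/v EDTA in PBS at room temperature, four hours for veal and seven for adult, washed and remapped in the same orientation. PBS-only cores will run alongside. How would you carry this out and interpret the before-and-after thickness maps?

I start from what EDTA immersion is normally for: decalcifying histology blocks completely, where attack from every side is useful. Lowering a front evenly requires something different, with EDTA arriving only from above, as it would in a broad, intact joint surface. These narrow cores lack that property. The holders cover only the bottom 3 mm, leaving the cut cartilage, calcified cartilage and adjacent bone exposed.

Would side entry be large enough to matter? At the centre, EDTA must cross 1–1.5 mm of negatively charged cartilage, which partly excludes it and takes roughly an hour or more to penetrate. At the rim, it meets mineral immediately at full strength. My rough estimate is tens of micrometres of central retreat, against a few hundred micrometres of attack inward along the exposed wall. Even a 0.3 mm rim is 36% of the face, and more porous veal bone may be undercut further. PBS controls cannot reveal this.

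I also wonder about swelling, but hydrated cartilage on bone should change by only a few percent. That wouldn't explain a large rim effect, though it matters for a small central shift, so I'd equilibrate in PBS until readings stabilise before both maps and subtract the control change.

As written, I'd expect a domed mineral front, with maps showing a ring of increased thickness or lost echoes around a little-changed centre. A whole-face average would misrepresent that. I'd seal the sides and base, using a tight sleeve or waterproof coating, so only the articular surface is exposed, and treat controls identically. I'd keep the cores wet, adjust the EDTA to about pH 7.4, and match scan temperatures. I'd pilot the four- and seven-hour exposures, checking flatness by micro-CT or a lengthwise section. Then I'd plot thickness change against radius, taking a central plateau as front retreat and any remaining rim as leakage or edge artefact.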